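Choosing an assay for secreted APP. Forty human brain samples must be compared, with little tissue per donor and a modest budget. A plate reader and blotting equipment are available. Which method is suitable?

I would use a sandwich ELISA, which needs little tissue and compares forty samples more precisely than several blots. Choose a human sAPPα or sAPPβ kit according to the pathway of interest, or both if affordable. Forty samples in duplicate plus standards fill a 96-well plate exactly, so budget for a second plate per analyte for a pilot and repeats.

Preparation matters because many APP antibodies also recognise the full-length protein. Homogenise about 20 to 50 mg from a consistent region in 5 to 10 volumes of cold, detergent-free TBS with protease inhibitors. Spin at 100,000 g for an hour at 4 °C and freeze the supernatant in single-use aliquots. Without an ultracentrifuge, spin at top microfuge speed and favour kits specific for the cleaved ends.

Test a dilution series and spike recovery on pooled extract first, since kits validated for CSF may behave differently with brain. Normalise to total protein, balance groups across plates, and match for age and postmortem interval. Blot a few extracts with a C-terminal APP antibody to check for full-length carryover.

Western blotting is the better choice if kits are too expensive or you need to distinguish isoforms. Load about 20 µg per lane, use cleavage-specific antibodies and total protein normalisation, and include the same pooled reference on every gel. If you identify APP751/770 with an antibody against their KPI domain, measure secretion from the matching upper sAPPα or sAPPβ band, since anti-KPI also detects full-length APP and sometimes an unidentified band near 100 kDa.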